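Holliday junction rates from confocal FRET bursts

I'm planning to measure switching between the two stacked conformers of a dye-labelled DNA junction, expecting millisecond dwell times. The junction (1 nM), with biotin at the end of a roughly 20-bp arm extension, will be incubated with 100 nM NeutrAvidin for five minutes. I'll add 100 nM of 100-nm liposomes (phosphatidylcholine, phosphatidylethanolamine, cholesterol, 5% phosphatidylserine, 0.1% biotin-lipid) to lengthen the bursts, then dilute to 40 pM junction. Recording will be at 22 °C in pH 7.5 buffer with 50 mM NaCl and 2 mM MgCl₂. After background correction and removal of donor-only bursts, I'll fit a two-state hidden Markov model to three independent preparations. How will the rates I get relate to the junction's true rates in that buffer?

I'll check the amounts first. A hundredfold excess of NeutrAvidin should capture the junction within seconds, with almost no proteins carrying two. A 100-nm liposome contains roughly 90,000 lipids, so about 45 biotins face outwards. Taking 100 nM as the vesicle concentration, that supplies around 4 µM accessible biotin against at most 400 nM binding sites. Capture should be essentially complete, with about one junction per hundred vesicles. Some vesicles may become bridged, but that would mainly lengthen bursts. After the 25-fold dilution, 40 pM gives only about 0.02 junctions per femtolitre.

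Could the membrane alter switching? The arm extension is about 7 nm long and NeutrAvidin adds several more, against a screening length of roughly 1.3 nm. The mildly negative, fluid surface should repel DNA, and 2 mM magnesium with 50 mM salt is unlikely to produce much adsorption. Nor does the junction have to drag the vesicle around, since its free arms can move locally in microseconds or less while it waits milliseconds to cross the restacking barrier. The lipid can't deplete the magnesium either: about 0.4 mM total lipid contains only 20 µM phosphatidylserine, against 2,000 µM magnesium.

Then I compare timescales. A vesicle diffuses at roughly 4–5 µm²/s, giving around 5 ms in a focus of 0.3 µm radius, with the longer bursts lasting tens of milliseconds. That is enough to contain transitions between millisecond states. At a typical few tens of detected photons per millisecond, those states should be distinguishable, and a hidden Markov fit accommodates dwells cut off by the burst edges.

I therefore expect the fitted rates to match the junction's true rates in that buffer at 22 °C within ordinary experimental error, roughly tens of percent, with no substantial slowing from the tether. I'd go ahead, fitting photon by photon or with bins well below the dwell time.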